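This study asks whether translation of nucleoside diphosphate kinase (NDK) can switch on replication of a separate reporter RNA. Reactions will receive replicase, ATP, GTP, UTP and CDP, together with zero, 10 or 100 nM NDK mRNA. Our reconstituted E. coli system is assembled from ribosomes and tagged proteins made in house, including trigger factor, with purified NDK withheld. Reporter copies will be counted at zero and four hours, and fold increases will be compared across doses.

Trigger factor will be left out of every reaction. This chaperone is unnecessary for translation and can carry host NDK activity that survives stringent repurification, so withholding purified NDK alone could leave replication running at zero mRNA. The remaining tagged proteins will receive two stringent affinity passes, and ribosomes will be washed twice with 0.33 M KCl and 1% Triton X-100. We expect some loss of translation yield. As the evidence comes from a single laboratory, we will assay the assembled mixture against a blank and NDK standards before comparing doses.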